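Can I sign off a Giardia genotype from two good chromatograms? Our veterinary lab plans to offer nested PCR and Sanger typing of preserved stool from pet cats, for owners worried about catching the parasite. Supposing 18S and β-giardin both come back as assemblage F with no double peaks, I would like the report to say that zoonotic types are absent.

What stands out is that your panel lacks glutamate dehydrogenase (GDH). That gene can return assemblage B from cat stool that looks like pure F at both of yours, probably because the assays differ in which assemblage they amplify best. Single peaks therefore cannot clear a cat.

Make GDH part of every submission, regardless of earlier agreement. It often fails, and even a good read leaves room for undetected B, so show which genes gave sequence. If you find only F, sign off with "F detected; A and B not detected".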